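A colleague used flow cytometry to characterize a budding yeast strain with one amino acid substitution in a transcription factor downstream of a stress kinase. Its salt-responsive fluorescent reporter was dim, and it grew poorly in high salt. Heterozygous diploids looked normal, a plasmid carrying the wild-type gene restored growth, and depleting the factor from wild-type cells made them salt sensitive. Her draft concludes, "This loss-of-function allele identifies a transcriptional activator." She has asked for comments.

The draft needs one experiment above all: deplete the factor in the mutant strain. Run wild type alongside, include undepleted controls, confirm depletion, and score fluorescence separately from growth. If the mutant brightens, its protein was holding the reporter down. Growth should recover only toward that of a deletion strain.

This matters because some factors repress until a kinase converts them into activators. A version stuck repressing can be recessive and rescuable, perhaps because normal protein outcompetes it. Both that version and depletion prevent induction, so both cause salt sensitivity.

Next, make two independent deletions and measure several native targets with and without salt, beside wild type. Lost induction would establish a positive role. To test for repression, delete the factor in a kinase deletion strain and look for recovery of basal expression. Also compare diploids: if mutant/mutant and mutant/deletion are both worse than deletion/deletion, the protein has a harmful activity.

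For now, write "a recessive missense allele with low reporter expression and salt sensitivity."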